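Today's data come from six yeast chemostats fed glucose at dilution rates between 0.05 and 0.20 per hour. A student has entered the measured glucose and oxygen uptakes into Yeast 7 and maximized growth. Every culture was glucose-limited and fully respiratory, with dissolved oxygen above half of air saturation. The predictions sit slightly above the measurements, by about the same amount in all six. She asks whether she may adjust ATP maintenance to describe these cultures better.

When would we tell her to wait? We would do so if the excess appeared at high glucose-to-oxygen uptake ratios, as cultures ran short of oxygen. In that regime, Yeast 7 gains growth from a loop through an unsupported mitochondrial aspartate transport reaction, r_1117, and fitting maintenance would cover up a network fault.

Her cultures, however, all respire with oxygen to spare. Glucose is the single limiting nutrient, and none of them enters that regime. A small, even offset is just what a slightly low maintenance requirement would produce. So yes, she should go ahead with the ordinary fit.

She keeps her uptake constraints, steps the non-growth ATP demand through a plausible range, and maximizes growth for all six cultures at each value. She then chooses the value that gives the smallest sum of squared differences between predicted growth and dilution rate. Finally, she checks that the slope is near one and that the residuals scatter around zero, since correlation would not register an offset. She can report the result as her maintenance estimate for aerobic, glucose-limited growth.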